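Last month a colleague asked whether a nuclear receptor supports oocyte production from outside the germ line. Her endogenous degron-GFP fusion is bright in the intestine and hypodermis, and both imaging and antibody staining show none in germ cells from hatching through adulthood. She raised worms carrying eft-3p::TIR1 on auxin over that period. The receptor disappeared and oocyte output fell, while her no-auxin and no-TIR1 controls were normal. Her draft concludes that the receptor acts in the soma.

Her conclusion stands. This driver can mislead when a target is also present in germ cells, because it may degrade that pool along with the somatic one. Labs report mixed results on this, so anyone with such a target should measure it in germ cells and compare germline-only with single-tissue somatic depletion. Her receptor, however, is absent from germ cells throughout the treatment period, so there is no germline pool to lose. The usual controls are sufficient, and she can report that the receptor supports oocyte production from the soma.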